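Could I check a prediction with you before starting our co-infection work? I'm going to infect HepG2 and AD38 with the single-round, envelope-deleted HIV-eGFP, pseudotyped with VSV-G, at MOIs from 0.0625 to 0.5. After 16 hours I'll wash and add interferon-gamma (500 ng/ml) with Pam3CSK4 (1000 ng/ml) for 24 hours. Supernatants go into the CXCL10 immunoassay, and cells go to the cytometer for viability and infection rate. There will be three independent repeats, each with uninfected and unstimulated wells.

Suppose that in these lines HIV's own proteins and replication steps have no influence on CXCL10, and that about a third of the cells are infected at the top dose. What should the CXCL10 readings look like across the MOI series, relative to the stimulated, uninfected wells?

Your infected wells differ from the stimulated, uninfected ones in more than HIV biology: they also express eGFP and have been exposed to the virus stock. Both increase with MOI, so neither would cancel on normalisation if it affected CXCL10.

Heavy eGFP expression can stress cells, but you are measuring the pooled output of a well in which at most a third are infected. To shift that by roughly 30%, each green cell would have to nearly double its secretion or almost stop, assuming its neighbours are unaffected. That is a lot to expect from a generally well-tolerated reporter, mostly at one copy per cell for under 40 hours, when interferon-gamma and Pam3CSK4 are already driving CXCL10 hard through STAT1 and NF-kappaB.

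The inoculum deserves a little more thought, since it brings VSV-G, producer-cell medium and probably residual plasmid DNA. Washing removes most soluble carryover, but wouldn't undo any priming during those 16 hours. That could matter in macrophages or dendritic cells. HepG2 and its derivatives, however, have weak DNA-sensing and TLR4 responses, and these MOIs need little material from a stock of ordinary titre. Substantial priming or VSV-G toxicity is therefore unlikely, and your viability readings will help check the latter.

On your assumption, I would expect an essentially flat series, with CXCL10 at about 100% of the stimulated, uninfected value at every MOI, even as eGFP-positive cells rise from roughly 5% to 33%. Unstimulated wells should stay low. HepG2 and AD38 may differ in absolute output, so compare each with its own control.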